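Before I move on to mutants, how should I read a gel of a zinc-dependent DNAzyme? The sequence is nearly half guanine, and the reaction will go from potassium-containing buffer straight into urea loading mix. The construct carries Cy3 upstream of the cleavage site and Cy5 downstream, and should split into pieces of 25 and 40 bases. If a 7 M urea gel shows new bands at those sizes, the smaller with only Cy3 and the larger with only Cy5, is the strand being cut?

A band's position reflects shape as well as length, even in 7 M urea. Some guanine-rich strands fold as a salty sample cools and then pass for shorter DNA, so a lone fast band would leave room for doubt.

Your dyes, however, flank the cleavage site. An unbroken strand must carry Cy3 and Cy5 together, however tightly it folds. Finding each alone, at its predicted size, shows that both fragments exist. If you get that result, score the construct as cleaved and go on to your mutants.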